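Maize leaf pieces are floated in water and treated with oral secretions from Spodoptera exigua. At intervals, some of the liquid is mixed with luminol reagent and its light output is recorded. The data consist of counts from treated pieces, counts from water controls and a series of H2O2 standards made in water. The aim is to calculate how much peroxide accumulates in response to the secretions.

Within the linear range, a reading is L = B + q × k × C. Here B is background, C is peroxide concentration, k is the slope in water, and q is the fraction of signal surviving in the sample.

Using water standards assumes q = 1. If secretions raise C while lowering q, however, the light need not rise at all. Crude Mythimna loreyi secretions lower q even at 1:500 and can mask the whole burst in rice strips. The evidence is limited to that pairing, so q must be measured for this one.

A known spike supplies it. Subtracting an unspiked reading cancels background, and dividing by the same difference in water cancels k and the spike concentration:

q = (spiked sample − unspiked sample) / (spiked water − unspiked water).

We need q near one with the stimulus intact. Dilution reduces inhibitor and elicitor together, and heat is unlikely to eliminate a small inhibitor. Separation by size can meet both requirements, which gives this procedure.

1. Feed late-instar larvae maize for at least three days, collect secretions, and reserve some crude.
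2. Centrifuge at 14,000 × g for 10 minutes at 4°C. Record the supernatant volume, V0.
3. Dialyze it unheated at a 3.5 kDa cut-off. Overnight against excess cold water, changed several times, is a reasonable default.
4. Record the volume inside, V1, and store aliquots at −80°C.
5. Without tissue, read water and working-strength crude and dialyzed material, each with and without 2 µM H2O2, after five minutes. If q remains well below one, extend dialysis and make standards in that preparation.
6. Give rested pieces (assay volume / 100) × (V1 / V0), equivalent to 1:100.
7. Measure beforehand and at roughly one, three and five hours. Convert to concentrations, subtract baselines, and compare with water controls to confirm elicitor activity.

The result describes only the high-molecular-weight fraction, since small elicitors may also cross the membrane.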